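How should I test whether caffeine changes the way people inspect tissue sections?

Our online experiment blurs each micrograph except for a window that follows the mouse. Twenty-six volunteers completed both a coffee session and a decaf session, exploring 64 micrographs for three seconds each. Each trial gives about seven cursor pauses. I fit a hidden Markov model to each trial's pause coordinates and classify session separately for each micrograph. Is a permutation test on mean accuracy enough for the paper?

It is not enough on a single set of fits. HMM fitting usually begins from random values, and seven pauses leave plenty of room for different solutions. Changing the seed changes your features and can carry the overall result across the significance threshold, despite the 64 micrographs. Permuting labels leaves those features untouched, so it says nothing about this.

Here is what I would do.

1. List at least ten seeds in advance, and rebuild all the HMMs under each. Use one state count and one ordering rule throughout.

2. Reduce the parameters to their first principal component, because each classifier has only 52 trials. Let nested cross-validation decide on any more.

3. Cross-validate every micrograph for every seed, holding out both of a volunteer's sessions together. Learn the scaling, components and classifier from the remaining volunteers. Do not standardize coffee and decaf separately.

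4. Generate about 2,000 relabelings by randomly swapping or retaining each volunteer's two session labels, identically across micrographs. Rerun step 3 for each. Accuracy should average roughly 50%, and a much higher figure calls for a leakage check.

5. Publish one row per seed with the mean, median, shuffled baseline and p-value, judging medians against permuted medians. Do not pick a winner. If the rows disagree about significance, say the result is fragile. Agreement only establishes that the computation is stable.

6. If you need one test, average over micrographs and seeds, using identical relabelings for all seeds. Then p = (1 + b)/(1 + B), where b of the B shuffled averages equal or exceed yours. Add seeds until the between-seed SD divided by √(number of seeds) is small compared with your margin over chance. This pooled test is reasonable but has not been validated.

I cannot say how much cursor models will vary, so let your rows show it. Also compare pause counts and durations, which could respond to caffeine even if classification fails.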